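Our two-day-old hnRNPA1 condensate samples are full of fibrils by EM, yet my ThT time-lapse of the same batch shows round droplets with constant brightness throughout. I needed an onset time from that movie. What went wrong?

Probably nothing went wrong with the sample, but the movie may not contain an onset. ThT glows even in fresh droplets, probably because they are viscous, and droplets can stay round and look equally bright while fibrils form. Bright droplets in your first frame would fit this, though it needs confirming for your hnRNPA1.

Repeat in a plate reader with 10 to 20 µM ThT, reading a sealed plate at 440/485 nm every 15 minutes from mixing. Subtract a blank containing dye and any RNA, and report the time at which the signal is halfway from its starting value to the plateau. Confirm new fibrils by EM of fresh and aged samples.

I'd also check these in order:

1. The settings hid a change. Check the raw files for saturation and automatic scaling, then measure rims and background separately, trusting any onset only if it matches the bulk curve. Next time, fix the exposure with droplets at about a fifth of full scale.
2. The two samples aged differently. If the EM sample came from a tube, its surfaces and handling may have favoured fibrils. Make a grid directly from the imaging well.
3. Fibrils formed out of view, or illumination bleached the dye. Look above the focal plane and in unexposed fields. If you find them, use short z-stacks at several positions with less light.
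4. Fibrils were there from the start. Check the time-zero grid and spin the stock before use.

EM can make a small fibril fraction look abundant, so quantify it in the repeat. Every four to eight hours, dissolve an aliquot's droplets under conditions that clear fresh ones, spin hard, and run the pellet on a gel. This can miss labile fibrils, so use an EM time course if bulk ThT also stays flat.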